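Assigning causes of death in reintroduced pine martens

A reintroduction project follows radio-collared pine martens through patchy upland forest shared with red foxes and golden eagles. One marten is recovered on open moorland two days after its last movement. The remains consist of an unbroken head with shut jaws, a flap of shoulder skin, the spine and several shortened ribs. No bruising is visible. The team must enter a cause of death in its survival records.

The shut jaws are the most promising feature of these remains. A carnivore seized by an eagle may bite back, and feathers can stay in its mouth after the fatal wounds have been eaten. Searching only for bruised tissue would miss such a kill.

Before disturbing the head, note the jaw position, then search the teeth, cheeks, tongue and throat. Photograph feathers where they lie, lift them with clean forceps and keep them dry, separate from any on the ground. Obtain specialist or DNA identification, because martens eat birds.

Next, swab wound edges for DNA and skin what remains, seeking hemorrhage around punctures at the nape and shoulders. Paired canine marks with crushing suggest a mammal. An unbroken skull does not clear an eagle, and feeding eagles can cut ribs.

Talon wounds that bled establish eagle predation. Eagle feathers in the mouth, with no sign of another killer, make it probable. Feeding damage alone leaves the cause undetermined. These criteria rest on very few Arctic foxes and are tentative for martens, so check them against tracks or camera images.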